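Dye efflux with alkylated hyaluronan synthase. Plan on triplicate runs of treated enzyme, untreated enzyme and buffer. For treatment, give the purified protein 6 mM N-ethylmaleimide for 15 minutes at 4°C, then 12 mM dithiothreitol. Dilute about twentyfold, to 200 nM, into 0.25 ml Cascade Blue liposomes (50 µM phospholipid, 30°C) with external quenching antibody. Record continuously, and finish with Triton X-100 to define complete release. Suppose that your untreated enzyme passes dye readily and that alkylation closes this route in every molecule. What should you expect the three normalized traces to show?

The treated enzyme brings leftover dithiothreitol into an assay that depends on an antibody, which contains disulfide bonds. If quenching failed, escaped dye would stay bright and the enzyme would look blocked. After the N-ethylmaleimide is consumed and the mixture is diluted twentyfold, roughly 0.5 mM dithiothreitol remains. At 30°C, this may reduce some exposed interchain disulfides, but the binding domains have buried disulfides and stay associated noncovalently, so the antibody should still bind and quench the dye. The Triton step will show this in each run, as fluorescence falls to the same floor in all three conditions. The spent alkylating agent, at roughly 0.3 mM, should not disturb the bilayer.

Normalize each trace with the fluorescence just after addition, corrected for dilution, as 100% and the Triton value as 0%. Untreated enzyme should give a progressive fall as dye escapes and is quenched, steepest early and slowing as the liposomes empty. Triton will then remove whatever signal remains.

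Buffer should give a nearly flat trace close to 100%, with at most slight drift, followed by an abrupt full drop at lysis. With the route closed in every molecule, the alkylated enzyme should follow the buffer trace within replicate scatter and show the same large drop with Triton. Plotted as percent release, the untreated curve rises while the treated and buffer curves stay together near zero until lysis.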